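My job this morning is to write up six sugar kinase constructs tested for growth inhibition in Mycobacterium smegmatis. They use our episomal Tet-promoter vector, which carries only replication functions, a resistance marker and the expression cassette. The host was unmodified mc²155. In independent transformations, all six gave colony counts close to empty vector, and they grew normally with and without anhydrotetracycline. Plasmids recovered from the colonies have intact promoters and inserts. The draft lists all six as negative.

A gene inhibits growth only once its protein passes a threshold, so a negative result depends on how much expression the cells allowed. That becomes a concern when they contain TetR. Anhydrotetracycline may release the promoter only partly, and an inhibitor can then look inactive. In that situation I would transform the constructs into repressor-free cells and compare their yields with empty vector.

Here, though, the host is unmodified mc²155, and the vector supplies no TetR either. These promoters have been free of that repressor since the DNA entered the cells. The inducer had nothing to release, which makes matching growth on the two sets of plates just what I should expect.

The useful comparison is with empty vector, and both yield and growth were normal. The sequencing also shows that I am not looking at survivors with broken cassettes. Another host or a higher dose would add nothing. I will keep the draft's conclusion and record all six as non-inhibitory at the expression achieved.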